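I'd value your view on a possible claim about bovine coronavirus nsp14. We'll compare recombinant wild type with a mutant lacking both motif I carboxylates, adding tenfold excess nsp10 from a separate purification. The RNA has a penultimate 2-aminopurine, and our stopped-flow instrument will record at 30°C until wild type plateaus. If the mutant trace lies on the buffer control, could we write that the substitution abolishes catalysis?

That claim would turn a brief silence into a permanent one. Where two events must precede any signal, slowing them lengthens the delay before anything appears. Your enzyme has to remove the terminal nucleotide before it can free the reporter, so a weak mutant might spend the entire recording in its lag. You would then call two residues indispensable when some catalysis survives without them.

This is a possibility to test in the bovine protein. Its SARS-CoV-2 counterpart, D90A/E92A, can start flat and then climb in the presence of nsp10. Elsewhere it appears inert by FRET and on gels, even at high concentrations, and that conflict remains unresolved.

Move the reaction to a cuvette, use about 0.1 µM mutant with 1 µM nsp10, and watch for many times the wild-type completion time. Don't dismiss a late rise as RNase until you have tried each subunit by itself at those concentrations. Similar activity from either suggests a contaminant, whereas activity unique to the pair supports catalysis by nsp14, possibly including carried-over wild type. If everything stays flat and a gel agrees, write "no activity detected", giving the conditions and detection limit.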